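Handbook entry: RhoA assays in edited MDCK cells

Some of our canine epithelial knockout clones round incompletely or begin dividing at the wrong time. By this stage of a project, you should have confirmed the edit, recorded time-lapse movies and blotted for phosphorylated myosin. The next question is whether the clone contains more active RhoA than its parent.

Routine lysates average over the cell cycle. They can miss a premitotic RhoA increase, such as Rac1 loss can cause, even when myosin phosphorylation is high.

1. Prepare three subconfluent dishes per line, matching density and serum because both affect RhoA.
2. Hold one in G2, the priority sample, starting with 9 µM RO-3306 for 16–20 hours.
3. To test phase specificity, give another vehicle and block the third twice with 2 mM thymidine for 16–18 hours, separated by an 8–9 hour release. Schedule all three to finish together.
4. Check DNA content and viability in pilot dishes, because unequal arrest or death can mimic a genotype effect.
5. Lyse on ice as the block ends. Waiting after washout lets the lines drift into different phases.
6. Equalize protein and run G-LISA in at least three independent experiments. Compare clone with parent within each treatment, since arrest itself alters signaling.

The G2 pattern is not established across cell types, so examine all three conditions before concluding anything.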